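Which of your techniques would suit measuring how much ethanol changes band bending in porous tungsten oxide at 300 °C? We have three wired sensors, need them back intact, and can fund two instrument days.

I'd use a heated Kelvin probe with simultaneous resistance measurement. It is contactless and works at 300 °C in flowing air, so your sensors should come back intact. Resistance gives the band bending change as mkT ln(R/R₀), where R₀ is the air baseline, so with the ideal m = 1 a tenfold drop means about 0.11 eV less bending. This assumes grain boundary barriers control conduction. The probe measures the total work function change, and plotting that against kT ln(R/R₀) for ethanol in air estimates m, though surface dipoles can hide in the slope. Don't count on calibrating with oxygen steps, since work function can change direction during them on undoped γ-WO3.

Spend day one on settling and an ethanol series, perhaps 10 to 100 ppm, on one sensor, and day two repeating on the others. Check beforehand that the wires clear the probe.

Near ambient pressure XPS is better if you also need surface chemistry, but it runs at millibar pressures and the beam can reduce tungsten oxide.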